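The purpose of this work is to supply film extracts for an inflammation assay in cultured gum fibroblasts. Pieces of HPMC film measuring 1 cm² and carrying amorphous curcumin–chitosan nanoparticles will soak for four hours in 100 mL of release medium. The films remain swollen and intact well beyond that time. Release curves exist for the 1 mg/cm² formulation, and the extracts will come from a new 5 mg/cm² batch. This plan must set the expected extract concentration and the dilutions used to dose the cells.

The natural first move is to scale the existing curve by the square root of loading, or to assume cautiously that released mass stays the same. Both can overestimate the concentration severalfold. In a persistent gel, amorphous particles can dissolve faster than drug escapes, probably causing precipitation inside. The stronger film may yield the weaker extract, and underdosed cells would make curcumin look inactive. Dilutions will therefore be fixed only after these steps.

1. We will assay payload and measure release at the target loading, alongside a low-loading control. We will compare total dose per volume with measured solubility to exclude saturation of the medium.

2. We will time complete disintegration in simulated saliva. Around nine hours will count as a warning, although no cutoff is established.

3. We will plan for a few percent release. Concentration equals measured payload × area × fraction released ÷ volume. Assuming 4 mg/cm² and 3% gives 1.2 µg/mL. First samples will be minimally diluted, with standards extending well below that value.

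4. We will plot whole curves as percentage and mass per area. An early plateau or reduced mass will prompt assay and X-ray diffraction of the spent film.

5. If release collapses, we will replace the matrix with one that disintegrates sooner. Hydroxypropyl starch will be tried first and pregelatinized starch second, since these can release over half of a high payload. Plasticizer swaps are unlikely to help. Small additions of alginate or polyvinyl alcohol may help only at low loading and can reduce entrapment.

6. We will recheck release, content uniformity and storage crystallinity in any replacement film.

7. We will calculate each dilution factor as measured extract concentration ÷ intended cell exposure.

These expectations rest on limited in vitro evidence, and precipitation has not been observed directly. If release falls, intermediate loadings will be tested to locate the decline.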